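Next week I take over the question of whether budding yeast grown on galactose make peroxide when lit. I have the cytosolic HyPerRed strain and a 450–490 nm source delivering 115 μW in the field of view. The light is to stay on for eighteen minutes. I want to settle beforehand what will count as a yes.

I can't require the cells to get brighter. In continuously blue-lit yeast, this sensor sits still for a couple of minutes and then loses signal even when peroxide is going up. What I'm looking for is a smaller loss than in the insensitive C199S variant.

I'll run separate galactose-grown C199S cells with the same power, exposures and timing. After expressing every cell as a fraction of its pre-light fluorescence, I'll divide each sensor fraction by the mean C199S fraction at that time. Taking proportional fading to be equal, I'll count a ratio climbing above 1 as my yes.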